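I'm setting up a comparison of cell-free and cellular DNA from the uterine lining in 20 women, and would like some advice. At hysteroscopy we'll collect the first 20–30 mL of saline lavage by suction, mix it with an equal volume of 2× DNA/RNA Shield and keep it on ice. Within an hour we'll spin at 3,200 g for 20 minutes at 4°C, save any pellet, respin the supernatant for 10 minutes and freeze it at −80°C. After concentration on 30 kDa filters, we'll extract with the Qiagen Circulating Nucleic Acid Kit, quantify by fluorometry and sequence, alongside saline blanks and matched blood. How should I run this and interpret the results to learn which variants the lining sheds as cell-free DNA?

DNA/RNA Shield protects nucleic acids by lysing cells and denaturing their proteins. Mixed into whole lavage, it will release DNA from endometrial cells and leukocytes before you spin, even on ice. That DNA stays in the supernatant and is retained by a 30 kDa filter. Since one cell holds about 6 pg, just 100,000 cells would contribute roughly 600 ng.

As written, your supernatant would therefore contain total lavage DNA, and the pellet would be mostly debris. You could not identify any variant as shed cell-free, and neither blanks nor matched blood would restore the distinction.

Separate the fractions first. Collect the lavage on ice without Shield, adding EDTA to slow nucleases, and spin promptly at about 300–500 g for 10 minutes. Respin the supernatant at 3,200 g or higher, then freeze it. Add Shield only to the cell pellet.

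Check the supernatant's fragment sizes for nucleosomal DNA and long genomic carryover. Variants present there and absent from blood can then be read as candidate shed variants and compared with each woman's pellet.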